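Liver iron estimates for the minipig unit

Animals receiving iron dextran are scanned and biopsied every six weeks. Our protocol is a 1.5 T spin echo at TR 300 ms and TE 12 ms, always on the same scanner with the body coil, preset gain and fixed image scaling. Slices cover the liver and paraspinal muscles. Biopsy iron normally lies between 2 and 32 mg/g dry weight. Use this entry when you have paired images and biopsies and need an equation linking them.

1. Verify the settings and phantom readings. Intensity units are arbitrary, so a different scanner, coil, gain or scaling invalidates the equation.

2. Measure mean liver intensity, S, over about 10 × 10 mm of a central slice. Exclude vessels and artifacts, which distort the mean.

3. Use S without dividing by muscle. This is the key choice. Our setup leaves little scaling variation to correct, and at short TR below about 34 mg/g, muscle variability can outweigh that correction. A reference tends to pay off only around TR 1200 ms, and marginally.

4. Fit ln(iron) = a + b × S, and predict with exp(a + b × S). Include a random animal effect because visits repeat, and let residual variance depend on signal because scatter may be uneven.

5. Repeat using the ratio to a matching paraspinal region, since the evidence behind step 3 is limited. Compare percentage errors on whole animals left out of the fit, and switch only if they shrink.

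6. Validate separately for surface coils or fibrotic livers, where performance is unestablished.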